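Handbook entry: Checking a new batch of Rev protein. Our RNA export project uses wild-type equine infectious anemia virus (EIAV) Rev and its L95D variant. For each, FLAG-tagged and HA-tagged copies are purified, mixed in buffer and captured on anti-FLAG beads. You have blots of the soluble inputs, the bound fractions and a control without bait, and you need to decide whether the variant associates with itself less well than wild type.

Most people would simply compare the recovered HA bands, and that is right here.

1. Ask whether the readout requires nuclear entry. L95D mislocalizes in cells, so export tests need L95D with a C-terminal SV40 nuclear localization signal, or the milder E109K, and a separate verdict for each transcript length. Purified proteins have no nucleus to reach, so keep plain L95D.
2. Subtract the no-bait signal, because beads bind some protein nonspecifically.
3. Normalize to captured FLAG and confirm matching inputs, because loading affects recovery. Read lower recovery as weaker self-association.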